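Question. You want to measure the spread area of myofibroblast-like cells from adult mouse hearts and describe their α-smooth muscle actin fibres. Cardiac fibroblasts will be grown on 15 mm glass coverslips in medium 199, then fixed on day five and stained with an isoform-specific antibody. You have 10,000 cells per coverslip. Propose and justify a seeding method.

Model answer. Confusion with other actins is the obvious concern, but the antibody is isoform-specific.

A less obvious issue is that the cells spend days in culture before examination, and living material brings the effects of its surroundings into an assay. Ordinary spreading gives about 60 cells/mm², at which cardiac fibroblasts become myofibroblast-like, for unknown reasons. This misleads when the original state is the object of study. Someone measuring angiotensin II responses would find weaker Ca²⁺ release and perhaps no entry, and should seed in a 10 µL drop to stay above about 300 cells/mm².

Here, however, the altered state is the one requested, and separated cells make area easy to measure. I would spread the 10,000 cells evenly across each coverslip in the usual way, stain on day five, and outline the positive cells.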